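When you add live yeast to differentiated Caco-2 monolayers, transepithelial electrical resistance (TEER) rises for about six hours. This happens with *Candida albicans*, *Nakaseomyces glabratus* and harmless *Saccharomyces cerevisiae*. With *C. albicans* at ten yeast per cell, TEER rises even while gaps open in ZO-1 staining and membrane ZO-1 and occludin decline. Judging by TEER alone, you would report an intact or tightening barrier while its junctions were coming apart.

One possible explanation is that yeast accumulating on the surface add resistance of their own, though the epithelium might instead become less permeable to ions. Either way, the early rise cannot tell you whether junctions are intact, so measure tracer flux.

Add Lucifer Yellow apically at 1 mg/mL and follow basal fluorescence, F, from the start for at least seven hours, using 425 nm excitation and 540 nm emission. With yeast-free monolayers as the control, calculate relative flux as 100 × (treated F(t) − F(0)) / (control F(t) − F(0)). Values reliably above 100 indicate increased leakage. This separates high-dose *C. albicans* from the other two yeasts, which early TEER does not. Flux lags behind junction damage, however, so expect a clear leak only at around seven hours, and treat an earlier null result as inconclusive.

To cover those first hours, examine the junctions directly. One way is to stain ZO-1 at about two hours, and to blot membrane extracts for ZO-1 and occludin at two, four and six hours. Run a cell-death assay alongside, because dying cells also let dye through. Include a low dose and a harmless yeast to see whether damage depends on dose and species.

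TEER remains appropriate for qualifying monolayers before adding yeast. It also works for 90-minute treatments with sterile-filtered *C. albicans* supernatant, where it falls as ZO-1 is disrupted.

The rise is not established for other epithelia or models with mucus or flow, but a tracer is cheap, so include one there too. Whenever live yeast are on your monolayers, judge the early barrier response by tracer flux together with junction staining or blots.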